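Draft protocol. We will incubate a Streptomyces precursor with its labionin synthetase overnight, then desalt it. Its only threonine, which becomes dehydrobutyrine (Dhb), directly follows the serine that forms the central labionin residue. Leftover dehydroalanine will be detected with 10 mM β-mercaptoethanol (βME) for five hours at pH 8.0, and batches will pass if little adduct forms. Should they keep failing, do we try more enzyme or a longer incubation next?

Comments. Carried-over enzyme buffer is an obvious source of interference, but desalting deals with that.

The weaker point is that the test assumes a bystander group stays quiet once a ring closes around it. Rings can change the reactivity of their members, so success itself may produce the signal for failure. The bystander here is Dhb, and you could be rejecting fully cyclized batches.

In one scaffold, labionin formation strongly activates Dhb at this position despite the neighbouring quaternary carbon, probably by distorting it. Mild βME converts over 70% in five hours while leaving the linear form unreacted. Your peptide may behave similarly, so check before changing the enzyme reaction.

1. Test cyclization by looking for no iodoacetamide adduct (+57.02 Da) and suppressed fragmentation within the ring.
2. Distinguish labionin from lanthionine plus dehydroalanine by hydrolysis, derivatization and LC-MS.
3. Follow the βME adduct (+78.01 Da) at one and five hours at 37 °C.
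4. If verified labionin peptide gives a single, growing adduct, drop low adduct as your pass criterion.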